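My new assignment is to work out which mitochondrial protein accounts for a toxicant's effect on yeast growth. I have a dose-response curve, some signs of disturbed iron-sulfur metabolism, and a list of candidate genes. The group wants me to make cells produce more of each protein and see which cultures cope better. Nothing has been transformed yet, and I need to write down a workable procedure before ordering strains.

More of a protein helps only when its activity limits growth. My instinct is to order the fittest strain, but its reserves could conceal the answer. I want a modest weakness in the system under attack. BY4741 offers one through defective Hap1, which regulates respiratory genes. Additional ferredoxin shields it from copper, yet shows no such benefit in W303 or after HAP1 complementation.

Stripping out antioxidant defenses is a different matter. Protection can disappear without methionine sulfoxide reductases and become hypersensitivity without Sod2, probably as surplus clusters shed iron.

This reasoning rests on a single protein and metal. My first job is therefore to pilot a likely target in both backgrounds, allowing for either direction of effect. Under superoxide stress, extra ferredoxin makes things worse.

Next I express the candidates from a high-copy Tet-off vector, omitting doxycycline. The medium is supplemented yeast nitrogen base with 2% glucose, since forcing respiration could change which target is limiting. I choose a dose that clearly slows empty-vector cells without halting them. Exponential cultures start at OD600 0.1 and grow at 30°C, treated and untreated, on at least three independent occasions. Each rate is ln(2)/doubling time. I report the improvement over empty vector both directly and divided by the fold overexpression from qRT-PCR.

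Then I challenge partial loss-of-function alleles with a barely inhibitory dose, covering hits and any negatives I care about. This becomes my main test if I am confined to a robust host. I also restore HAP1 to measure background dependence, without treating lost protection as disqualifying.

Last comes direct evidence, because pathway neighbors can protect too. I prelabel cells with iron-55, remove free label, and split them into exposed and unexposed samples. I immunoprecipitate the candidate and compare counts relative to recovered protein. I finish by asking whether overexpression restores an essential downstream process, such as Rli1-dependent ribosomal subunit export.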